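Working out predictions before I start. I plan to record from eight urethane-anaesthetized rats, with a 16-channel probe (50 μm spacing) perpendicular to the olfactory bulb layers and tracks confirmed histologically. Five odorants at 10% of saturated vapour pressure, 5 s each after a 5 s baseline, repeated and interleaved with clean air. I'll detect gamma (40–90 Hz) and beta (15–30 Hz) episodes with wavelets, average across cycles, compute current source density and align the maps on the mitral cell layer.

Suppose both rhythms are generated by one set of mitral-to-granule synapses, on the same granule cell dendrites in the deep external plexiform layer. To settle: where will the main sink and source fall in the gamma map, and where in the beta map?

Let's start with what current source density responds to, which is net current crossing membranes at each depth. Mitral cells excite granule dendrites in the deep external plexiform layer, so current enters there, travels along the radially aligned granule cells and leaves largely through their somata and deeper dendrites. We get a dipole whose position is set by the synapses and the cells' geometry, and we have assumed that both are shared.

Could frequency alone move it? Membrane capacitance makes faster currents leave nearer their entry point, so the gamma source could be somewhat more compact. To change our prediction, that effect would have to carry the main source into another layer. Over this roughly threefold frequency difference, a modest change in spread is likelier, and the sink stays anchored at the synapses.

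Could something else give or hide the signal? Mitral cells carry inhibitory currents at the same rhythms, but the numerous, aligned granule cells should dominate the field. Beta conducted from piriform cortex varies smoothly over our 750 μm span, so the second spatial derivative largely removes it. If there were no local beta generator, we would see beta voltage with a nearly flat map. If a more superficial set of synapses generated one rhythm, its sink would sit roughly two or three contacts further out.

We also need to compare matching phases. An oscillation measured about its mean swaps sink and source every half cycle, so inconsistent alignment could make identical generators look opposite. Using the same reference channel and phase convention handles that.

At the excitatory phase, then, we expect the same arrangement in both maps: the main sink in the deep external plexiform layer, just superficial to the mitral cell layer, and the main source in the granule cell layer, with reversal near the mitral cell layer. Amplitude and time course may differ, but the positions should agree to roughly one contact.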